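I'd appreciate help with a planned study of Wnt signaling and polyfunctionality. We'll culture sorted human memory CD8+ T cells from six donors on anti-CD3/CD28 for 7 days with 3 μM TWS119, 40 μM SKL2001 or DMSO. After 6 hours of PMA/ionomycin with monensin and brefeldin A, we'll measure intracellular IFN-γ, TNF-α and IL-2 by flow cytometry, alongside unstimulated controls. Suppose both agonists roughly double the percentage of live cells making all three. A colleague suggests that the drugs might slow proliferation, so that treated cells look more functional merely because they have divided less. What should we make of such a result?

Let's follow a memory cell through the week. It receives continuous CD3/CD28 signals, starts dividing after about two days, and moves toward an effector state, tending to lose IL-2 while keeping IFN-γ. IL-2 will therefore probably limit our triple-positive count. Wnt signaling can restrain both differentiation and cycling, so the colleague's mechanism is plausible, especially for TWS119.

How large would it need to be? Suppose, as a rough illustration, that each division cuts the triple-positive fraction by a fifth. We would need about three fewer divisions to double it, implying roughly eightfold less expansion, whereas a one-division lag would give only 1.25-fold. Memory cells can also divide repeatedly while retaining all three cytokines, and our slower cells still experience seven days of stimulation. A modest slowdown could contribute, but explaining everything would take a marked arrest or a much steeper loss per division.

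Now the cell meets PMA and ionomycin. These bypass the receptor, so unequal CD3 downregulation should matter little, and six hours is too short for division to reshape the population. Could selective death enrich good producers? We would need to lose about half the treated population, almost entirely from the other cells, which should be evident in viability and absolute counts.

We should read the result as a real increase in the polyfunctional fraction, with two differently acting agonists supporting Wnt involvement. Their agreement doesn't establish independence from division, since both could slow it. To answer that, we load CellTrace Violet on day zero and compare triple-positive frequencies within matched generations. We would expect an advantage to persist, perhaps somewhat smaller, while overlapping curves would support the colleague. We should also report absolute triple-positive numbers, because a doubled percentage need not mean more cells.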